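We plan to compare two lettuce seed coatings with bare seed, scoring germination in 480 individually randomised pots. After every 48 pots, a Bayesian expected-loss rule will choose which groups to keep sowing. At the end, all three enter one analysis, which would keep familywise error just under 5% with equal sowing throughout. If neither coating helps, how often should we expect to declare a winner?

Uneven bench temperature is no great concern, since you randomise pot by pot. I would look instead at how a group can stop supplying data, because of its own results, and still count in the verdict.

Rules of this kind spend observations where they might change the decision. Something that looks settled gets no more, so an early fluke can survive to the end. That is probably why expected-loss dropping raises false positives in clinical trial designs.

Your first choice rests on 16 seeds per group. A lucky coating could be left looking excellent, or unlucky bare seed could flatter both coatings. I suspect that you would declare a useless coating the winner more than 5% of the time, though only simulating your design will settle that.

A fixed total and an unchanged final analysis don't guarantee the error rate once groups can be dropped. Simulate about 5,000 experiments with equal germination, all 480 pots and dropping switched on. If familywise error exceeds 5%, enlarge the first sowing to 96, then 144, and so on until it passes. Check power next. Tune a threshold for finishing early only after that, and validate on fresh simulations.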